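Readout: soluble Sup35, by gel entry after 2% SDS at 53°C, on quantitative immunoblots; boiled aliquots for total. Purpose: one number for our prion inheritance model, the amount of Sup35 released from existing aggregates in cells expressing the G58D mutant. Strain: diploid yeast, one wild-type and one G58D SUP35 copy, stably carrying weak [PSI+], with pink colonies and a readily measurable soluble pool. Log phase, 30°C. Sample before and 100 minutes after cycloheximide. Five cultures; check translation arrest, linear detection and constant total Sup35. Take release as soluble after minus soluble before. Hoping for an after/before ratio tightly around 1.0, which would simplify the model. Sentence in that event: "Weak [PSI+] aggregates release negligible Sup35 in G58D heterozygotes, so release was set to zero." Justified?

If the aggregates released nothing, what would we expect to see? Cycloheximide stops new Sup35 from entering the soluble pool, and your checks cover leaky arrest, degradation and blot saturation. But the aggregates are still there, and nothing in the protocol prevents them from capturing soluble protein. So after minus before measures release minus capture.

Could capture be small enough to ignore? The prion is stably inherited, so the aggregated pool has to double every generation. Your 100 minutes is roughly one generation, which means that growing cells normally convert an amount comparable to the whole aggregated pool in that time. Capture would slow as soluble protein ran down, but with no release I'd expect that readily measurable pool to shrink, giving a ratio below 1.0.

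Now suppose the aggregates release plenty of Sup35, perhaps through Hsp104 acting on assemblies destabilised by G58D. The released protein joins the soluble pool, a similar amount is captured, and the band stays the same. Total Sup35 stays constant too, and all five cultures could agree beautifully.

You could also get a flat band if both processes nearly stopped in cycloheximide, or if the remaining soluble protein were poorly captured. But nothing here distinguishes those possibilities from balanced exchange, and a shutdown caused by the drug wouldn't tell you the rate in growing cells. Setting release to zero could therefore remove a substantial flux from your model.

So no, the sentence wouldn't be justified. I'd run the experiment and, if the ratio is 1.0, write, "Soluble Sup35 showed no net change during 100 minutes of translation arrest." Use that to constrain the difference between release and capture, and keep release as a free parameter.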